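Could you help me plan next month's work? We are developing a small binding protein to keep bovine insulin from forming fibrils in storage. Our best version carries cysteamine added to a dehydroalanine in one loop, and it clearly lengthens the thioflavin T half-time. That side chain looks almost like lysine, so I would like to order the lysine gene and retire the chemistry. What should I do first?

Order the gene, but keep making the adduct, because the extra protection may disappear with lysine. Your reaction produces a D/L mixture at that position, while cells install only L. The benefit could come from the D form or a chemically rearranged loop, although evidence is sparse and neither cause is proven.

Titrate four proteins against insulin on one plate: parent, adduct, lysine variant, and lysine variant carried through both reactions. The fourth reveals whether handling alone helps. Retire the chemistry only when the untreated variant reproduces the adduct's dose response and kinetic behavior.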